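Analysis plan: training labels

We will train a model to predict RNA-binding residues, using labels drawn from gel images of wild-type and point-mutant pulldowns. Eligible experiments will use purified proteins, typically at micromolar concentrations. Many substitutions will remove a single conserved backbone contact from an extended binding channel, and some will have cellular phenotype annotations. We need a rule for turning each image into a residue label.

Labelling every unchanged band "not an RNA-binding residue" would teach the model to miss real contacts. UPF1 R843C removes such a contact and has a strong cellular phenotype, yet the isolated helicase domain can give a nearly full band with micromolar reagents. We will tentatively expect the same of peripheral contacts in other long channels, and apply these rules.

1. We will require mutant, wild type, inputs and RNA-free beads from the same experiment, and calculate recovery relative to input.
2. Mutants at background, where wild type is clearly recovered, will be scored "no binding detected". Intermediate cases will be scored "reduced recovery".
3. Mutants near wild type and above background will be scored "binding retained in this assay", whatever their phenotype.
4. Since one mutant can behave differently in different laboratories, we will store the source, RNA, buffer and concentrations, and check each record against its own controls.
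5. Affinity labels will come only from measured Kd values.

Residues whose only evidence is a retained band will be left out of the negative training set.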